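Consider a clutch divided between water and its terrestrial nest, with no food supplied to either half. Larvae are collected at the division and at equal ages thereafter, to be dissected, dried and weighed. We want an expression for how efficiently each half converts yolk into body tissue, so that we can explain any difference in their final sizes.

Let D be dry yolk lost and G be measured dry tissue gained. Apparent efficiency is G/D. In water, however, G can include tissue built from swallowed microbes and undigested debris weighed with the body. If these make up a fraction f of G, yolk supplied only (1 − f)G. True efficiency is then (1 − f)G/D, and the apparent value is too high by a factor of 1/(1 − f). A contribution of one fifth would inflate it by one quarter.

The masses do not reveal f, and clear water does not make it zero. Aquatic larvae can have loaded guts and feces within two days, when nest siblings are still crammed with yolk. This is known only qualitatively, from one species, and f has not been measured.

It follows that we must find the interval before ingestion by looking. Inspect both groups ventrally under magnification, opening opaque specimens, and grade yolk, foreign matter and feces independently. Compute G/D per clutch and treatment within that interval, excluding gut contents. Emptying later guts removes only the undigested part of f, so an advantage arising later has two possible explanations, yolk use and feeding.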